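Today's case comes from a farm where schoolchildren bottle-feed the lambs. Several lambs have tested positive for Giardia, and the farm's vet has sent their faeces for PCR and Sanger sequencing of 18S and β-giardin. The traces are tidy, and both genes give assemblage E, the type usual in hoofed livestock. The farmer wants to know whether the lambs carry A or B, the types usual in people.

A PCR given a mixture of Giardia assemblages may copy one so much better than the rest that the trace shows only that one. Two PCRs can also overlook the same thing. In pets, 18S and β-giardin both often miss B. That evidence is thin, and lambs may differ, but we cannot assume that they do.

So what have we learned? We know that E is present. Whether A or B accompanies it is undetermined.

To go further, run glutamate dehydrogenase (GDH) on every sample, since it can reveal B that the other two miss, and consider assemblage-specific PCRs. Check your primers by mixing a little A or B DNA into E DNA and seeing whether they find it.

Then list everything found in each lamb. One reliable B counts, even against two E results, though you should repeat a surprise. If the extra assays fail, the lamb stays undetermined. Tell the farmer "none detected" only when assays able to expose both A and B in mixtures have worked on that sample.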